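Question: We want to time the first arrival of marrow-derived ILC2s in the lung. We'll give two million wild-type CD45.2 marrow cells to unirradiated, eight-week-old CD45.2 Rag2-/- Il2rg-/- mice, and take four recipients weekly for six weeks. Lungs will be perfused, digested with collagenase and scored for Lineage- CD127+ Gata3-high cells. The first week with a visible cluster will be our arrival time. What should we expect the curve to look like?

Best answer: Your arrival time depends on the very bottom of a curve whose starting level you aren't measuring. When newcomers look the same as anything already there, the readout is the sum of the two. That hardly affects a large late signal, but the early points can consist entirely of what was there beforehand.

In your mice, the rise will come from the graft, but there may be a low floor supplied by the host. If so, expect a cluster from the first harvest, a flat stretch, and then a climb if the marrow takes. You would date arrival too early, and might mistake the flat stretch for a wave of donor precursors.

Although they are called ILC-deficient, Rag2-/- Il2rg-/- mice can keep a small lung population of Lineage- CD127+ cells, some high for Gata3. With CD45.2 on both sides, that phenotype can't identify a donor cell. Findings differ between labs, so find out whether your colony has this floor by including untransplanted mice at each harvest.

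The host cells lack ST2 and CD25, so add both stains and require them within the Gata3-high RORγt- gate. Check that this leaves essentially nothing in untransplanted lungs and a clear population in late recipients, and confirm engraftment through B or T cells. Report the first week when absolute ST2+ CD25+ counts clearly exceed the controls as the appearance of mature donor ILC2s. To time any earlier, immature arrivals, use CD45.1 donors.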